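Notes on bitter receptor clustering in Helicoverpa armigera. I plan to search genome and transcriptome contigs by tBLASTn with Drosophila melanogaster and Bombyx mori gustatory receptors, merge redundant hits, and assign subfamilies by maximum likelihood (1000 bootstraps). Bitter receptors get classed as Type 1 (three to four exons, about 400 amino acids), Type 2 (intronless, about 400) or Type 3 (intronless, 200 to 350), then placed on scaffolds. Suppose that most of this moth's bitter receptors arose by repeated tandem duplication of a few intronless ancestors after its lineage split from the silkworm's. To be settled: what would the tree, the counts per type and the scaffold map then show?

Before drawing the tree, we should ask whether the short Type 3 genes are just assembly fragments. Fragments would tend to hit contig ends or gaps and lack proper starts or stops. Complete reading frames with intact flanks, recurring across related copies, would be hard to produce that way. A few models may be broken, but overturning the pattern would take most of them, and Type 2 would still stand as independent evidence.

We could also merge recent duplicates as redundant hits. Merging by genomic position largely avoids this, and any losses would understate the expansion.

So we'd expect most H. armigera bitter receptors to fall into a few large, well-supported, moth-specific clades, each with one, a few or no silkworm relatives nearby, although deep branches may be poorly resolved. Intronless Types 2 and 3 together would greatly outnumber Type 1, though the hypothesis doesn't fix their ratio to each other. Type 1 genes should more often pair with silkworm orthologues, while sugar and carbon dioxide receptors stay near silkworm numbers. On the map, intronless genes would form tight arrays on a few scaffolds, with neighbours usually being close relatives in the tree. That agreement distinguishes tandem duplication from repeated retroposition, which would scatter the copies.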